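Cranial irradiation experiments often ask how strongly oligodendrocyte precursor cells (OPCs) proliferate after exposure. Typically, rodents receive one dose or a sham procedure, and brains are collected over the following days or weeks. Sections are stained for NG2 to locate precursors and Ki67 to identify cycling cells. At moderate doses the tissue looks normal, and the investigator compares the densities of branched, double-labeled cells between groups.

The telling detail is that cell identity rests on NG2 and shape, with no microglial marker. Dividing microglia can display NG2, and most keep extensive processes, even where tissue looks undamaged. They become about eight times as numerous a week after 10 Gy in young adult rats. Total microglial density can fall at the same time, so it offers no reassurance.

A valid count therefore combines Iba1 with NG2 and Ki67 in exposed animals and age-matched shams. Each cycling nucleus is followed through confocal steps of about 0.5 µm to establish which labels enclose it. Iba1+ cells are classified as microglia or macrophages, and only nonvascular NG2+/Iba1− cells qualify as presumptive OPCs. Additional sections should confirm PDGFRα in nearly all NG2+/Iba1− cells. Both dividing populations are expressed per cubic millimeter by region, age and interval.

The extent of overlap is poorly characterized and must be measured locally. Where restaining is impossible, the result should be described as proliferating NG2+ cells that may include both OPCs and microglia.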